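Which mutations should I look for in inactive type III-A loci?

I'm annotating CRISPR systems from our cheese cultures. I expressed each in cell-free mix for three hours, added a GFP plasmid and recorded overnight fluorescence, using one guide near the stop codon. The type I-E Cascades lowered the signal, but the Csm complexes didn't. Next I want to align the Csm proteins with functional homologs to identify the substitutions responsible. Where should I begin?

That alignment could blame harmless substitutions for a defect that doesn't exist. A head start boosts Cascade repression but can abolish Csm repression, and a late target can also hide activity.

Retest first, putting reporter and effector plasmids in simultaneously and using several guides near the transcript's start. Divide blank-subtracted endpoint fluorescence by that of a matched nontargeting control, and remove any reproducible repressor from your inactive list. Evidence for these effects is sparse, so run your old conditions alongside. Even loci that remain negative should be annotated as unresolved.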